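Under blue light, the protein-labelling catalyst deazaflavin oxidises the solvent DMSO, and so hastens its own breakdown. Chemists may nevertheless compare catalysts in a DMSO-rich mixture, because rival iridium complexes need it to dissolve. Deazaflavin then looks weaker than it would in water.

New RNA-making enzymes face a similar handicap when screened in the mildly alkaline buffer developed for the standard enzyme, T7 polymerase. Some work best in mild acid, and can be discarded as poor producers. In each comparison, a condition chosen for one contestant helps to decide the contest. We ask users to look for such conditions in requests like this one.

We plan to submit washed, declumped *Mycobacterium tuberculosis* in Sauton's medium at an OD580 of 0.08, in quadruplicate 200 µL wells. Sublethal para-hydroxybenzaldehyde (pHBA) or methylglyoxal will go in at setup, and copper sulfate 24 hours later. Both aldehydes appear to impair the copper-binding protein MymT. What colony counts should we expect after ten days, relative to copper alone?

Your equivalent of the common solvent or buffer is the 24-hour interval. It suits pHBA, but a shared target doesn't ensure that it suits methylglyoxal. The analogies would suggest only a weakened effect, whereas this system is known to change direction. Expect fewer survivors with pHBA and more with methylglyoxal, which you could mistake for a purely protective compound.

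Methylglyoxal increases killing when it arrives together with copper. Earlier exposure may induce defences, though that is unproven. Don't move both aldehydes to the same day as copper, because pHBA then appears to protect.

Keep 1.2 mM pHBA on day −1, and add freshly diluted, sublethal methylglyoxal with copper on day 0. Use a copper series around 30 µM, and give each schedule time-matched untreated, copper-only and aldehyde-only wells. Plate from undiluted to 10⁻⁶, so that a shift either way is countable.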